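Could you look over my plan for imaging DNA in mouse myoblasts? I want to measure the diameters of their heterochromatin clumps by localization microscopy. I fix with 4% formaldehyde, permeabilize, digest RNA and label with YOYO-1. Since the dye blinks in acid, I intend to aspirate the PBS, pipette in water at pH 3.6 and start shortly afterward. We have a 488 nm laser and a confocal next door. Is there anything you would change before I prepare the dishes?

Change the way you reach that pH. A one-step exchange can shrink fixed nuclei by roughly 40% in volume in ten minutes, so your clump diameters could be altered before the first frame. Neither formaldehyde nor the lack of salt prevents this. You should also expect a hazy, quickly bleaching image with few usable events. Let an enzyme generate the acid in the dish over several hours.

First, prepare landmarks by feeding the living cells EdU for about 12 minutes and coupling a far-red dye after fixation. Permeabilize and treat with RNase as planned. Give about 12 nM YOYO-1 a full 45–60 minutes to penetrate, wash, and save confocal volumes and stage positions for several nuclei.

Next, make up PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, add it straight away and seal the dish. Freshness is essential, since a mixture left standing has already made its gluconic acid. Do not substitute pyranose oxidase, which removes oxygen without acidifying.

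Then wait three to five hours, reading pH from a spare dish. Look for a value under 4 at about three hours and near 3.7 by five. Start recording when the signal has dimmed to around 20% and your 488 nm laser, at 1–2 kW/cm², produces isolated flashes.

Finally, return to the saved nuclei on the confocal. Compare their volumes and the distance from each EdU focus centroid to its nearest neighbor. Count the foci as well, because detecting around 10% fewer is usual and pushes those distances up without any swelling.

That comparison matters for you because the 40% estimate is thinly supported and comes from human cells. Mouse myoblasts may differ. Stable confocal dimensions will support your measurements of large clumps, while leaving their smallest features unproven.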